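The GAD65-EGFP reporter is meant to show physiologists which neurons are inhibitory. It does so in cortex, but in the basolateral amygdala it also labels apparently excitatory cells, for reasons unknown. Averages over green cells drift toward excitatory values. Wherever a label admits unexpected members, the group's measurements partly describe them.

**Exercise**

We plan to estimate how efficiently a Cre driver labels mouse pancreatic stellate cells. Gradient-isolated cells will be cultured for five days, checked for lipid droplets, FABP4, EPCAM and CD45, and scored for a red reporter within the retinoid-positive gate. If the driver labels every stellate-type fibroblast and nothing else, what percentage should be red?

**Solution**

The denominator is defined by one signal, with retinoid standing where green fluorescence stood. Its unexpected members appear to be mesothelial cells, which can constitute about a third of cultures passing these checks. They would be unlabelled, so a perfect driver might score only half to two-thirds and be rejected as inefficient. Evidence for the exact share is slight.

Measure it in your own day-five cultures. Co-stain for GPM6A on mesothelium and SCA1 on fibroblasts, and score the reporter among retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45, where it should approach 100%. Verify that gate by sorting and qPCR, which should show Dpt retained and the mesothelial genes Msln and Upk1b sharply reduced.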